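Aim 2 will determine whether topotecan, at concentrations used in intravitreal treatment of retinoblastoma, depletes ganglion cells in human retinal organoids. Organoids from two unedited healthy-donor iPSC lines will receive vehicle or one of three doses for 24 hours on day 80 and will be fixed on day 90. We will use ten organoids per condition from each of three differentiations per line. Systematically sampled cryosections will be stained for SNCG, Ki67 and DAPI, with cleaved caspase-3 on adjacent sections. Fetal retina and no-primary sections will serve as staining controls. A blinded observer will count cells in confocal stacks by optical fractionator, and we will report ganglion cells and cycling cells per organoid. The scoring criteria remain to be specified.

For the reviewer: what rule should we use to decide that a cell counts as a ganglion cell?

SNCG fills the cell body and axon of most retinal ganglion cells, so the main scoring difficulty is assigning cytoplasmic signal to the correct nucleus. A ganglion cell body is roughly ten micrometers across, while a confocal section at high numerical aperture is about one micrometer thick. Each cell will therefore span several planes, enough to distinguish a rim of cytoplasm from a passing axon.

I see little risk of mistaken identity in this material. Abnormal marker expression would be a concern in retinoblastoma tissue, but these organoids come from unedited healthy lines and contain no tumor. At day 90, ganglion cells should still be plentiful and should account for nearly all strongly SNCG-positive cell bodies. Their natural decline in culture is covered by the age-matched vehicle group.

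Topotecan is likely to kill many cycling progenitors, shrinking the organoids and disturbing their layers. That could distort a percentage of DAPI nuclei or a rule based on position, but fractionator totals per organoid do not depend on either. A brief suppression of SNCG transcription during exposure should have largely passed after nine days of washout. Ki67 need not enter the definition, since ganglion cells are postmitotic and any overlap in newly born cells should be too rare to move the totals. Caspase-3 cannot enter it, because adjacent sections mostly contain different cells, but nuclear shape will exclude obvious corpses.

I am fairly confident that the conventional rule is adequate, and I would not request another marker. Count a cell as a ganglion cell when an intact, nonpyknotic DAPI nucleus comes into focus within the disector and is surrounded, over at least half its circumference, by SNCG-positive cytoplasm in consecutive optical planes, whatever layer it occupies. Set the intensity threshold from the fetal retina and no-primary sections before scoring, and apply it equally to all conditions. With that wording added, the aim can proceed as designed.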